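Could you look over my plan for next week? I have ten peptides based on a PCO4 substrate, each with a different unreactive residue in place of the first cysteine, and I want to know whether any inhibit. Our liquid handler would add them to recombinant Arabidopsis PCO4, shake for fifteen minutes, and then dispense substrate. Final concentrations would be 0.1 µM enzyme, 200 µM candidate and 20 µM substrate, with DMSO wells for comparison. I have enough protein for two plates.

Your concentrations are fine, but change the dispensing order. During that shake, substrate mimics can prime PCO4 to run several-fold faster, and your best inhibitor could read as an activator. The DMSO wells won't be primed, so they can't account for it.

Program the robot to combine candidate with substrate and then transfer that mixture onto the enzyme. Make this your actual screen. On the same plate, run a separate block in which candidate sits with enzyme for six minutes at 25 °C, and hold the screening enzyme equally long. Give both blocks DMSO and unrelated-peptide wells. Add a freshly diluted enzyme reference to reveal whether apparent gains are just protection from decay.

Take formic acid quenches every thirty seconds from zero to two minutes, and once at five. Express each linear slope as a fraction of its block's DMSO slope. Pursue candidates that fall below one, outside control noise, when added with substrate. A larger fraction in the preincubated block suggests priming, and a smaller one suggests slow inhibition. Spend your second plate on dose-response curves, again delivering candidate and substrate together.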